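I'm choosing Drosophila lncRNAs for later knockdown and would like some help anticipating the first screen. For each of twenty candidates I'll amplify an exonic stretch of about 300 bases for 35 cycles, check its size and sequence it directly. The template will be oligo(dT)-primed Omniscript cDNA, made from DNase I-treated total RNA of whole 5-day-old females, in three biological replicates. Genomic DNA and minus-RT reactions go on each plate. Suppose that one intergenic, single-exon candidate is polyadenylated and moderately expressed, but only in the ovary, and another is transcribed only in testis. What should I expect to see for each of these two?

The ovary candidate should give a clear band of about 300 bases, with the correct sequence, in all three replicates. The testis candidate should give no cDNA band. Both should amplify from genomic DNA and leave the minus-RT lanes empty.

Ovaries supply a large share of a mature female's RNA, so a moderately expressed, polyadenylated transcript is easily detected in 35 cycles. Being single-exon, it gives the same product as contaminating DNA would, but DNase treatment and clean minus-RT lanes settle that. Females lack testes, and any RNA transferred at mating should be negligible. A negative therefore means only that the candidate is undetected in females, so test males before discarding it.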